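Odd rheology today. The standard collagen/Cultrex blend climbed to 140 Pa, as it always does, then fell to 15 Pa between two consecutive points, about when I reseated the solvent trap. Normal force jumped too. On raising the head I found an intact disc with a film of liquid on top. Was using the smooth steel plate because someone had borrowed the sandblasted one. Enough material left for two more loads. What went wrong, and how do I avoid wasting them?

Most likely, reseating the trap nudged the geometry and broke the gel's grip on the smooth plate, leaving it slipping on a liquid film. The sudden drop, normal force jump and intact disc all fit. Your blend is probably fine, so keep the data up to the jump and discard the rest.

Get the sandblasted plate back before loading again. Failing that, stick waterproof sandpaper, around 600 grit, to the plate and ideally the base, then rezero the gap at measuring temperature. Rehearse with water to check that the trap clears the shaft.

Load cold onto dry, chilled plates without underfilling, fit the trap before warming, and then leave it alone. If it won't sit properly, use a thin ring of light mineral oil instead. Keep your usual settings, or about 0.5 to 1% strain at 1 rad/s. Shrinkage can also pull a gel off the plate, so hold normal force near zero once it starts setting, if your instrument does that reliably.

Run one load while the remaining ingredients stay on ice, with the collagen unneutralised if possible. If it holds near 140 Pa, use the last as your replicate, saving any strain sweep for the end. If it drops untouched, check for normal force drifting negative beforehand, which suggests shrinkage and a need to let the gap follow the gel.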